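An optical channel selects wavelengths, and cannot tell which material is responsible for them. The springs of jumping insects illustrate this in space. Their rubbery protein, resilin, fluoresces blue, but neighbouring cuticle does too, so a confocal map of blue regions tends to exaggerate the resilin.

Brain imaging illustrates it in time. When a mouse starts running, fluorescence seen through its skull can jump and then sag regardless of neural calcium, the jump possibly because light-absorbing vessels constrict. Mice carrying a calcium-insensitive protein must run too if they are to reveal this. In each case, the bystander needs measuring under working conditions.

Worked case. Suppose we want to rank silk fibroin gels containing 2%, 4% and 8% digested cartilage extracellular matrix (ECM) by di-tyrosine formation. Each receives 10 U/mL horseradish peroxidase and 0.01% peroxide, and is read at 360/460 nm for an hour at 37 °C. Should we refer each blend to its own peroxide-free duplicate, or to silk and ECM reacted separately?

The mixture contains a fluorescent bystander that is exposed to the treatment. Any change in its brightness will be booked as a change in product. ECM thus resembles cuticle in overlapping the signal, while a peroxide-free duplicate resembles a control mouse that never runs.

The direction of error must be learned by measurement. Meniscus ECM fades for about ten minutes with both reagents, possibly from oxidative damage, and extra peroxide increases the loss. Cartilage may do likewise, making ECM-rich gels rank too low.

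We therefore react the components separately, including all three ECM concentrations, and read before peroxide, just afterward and every five minutes. Silk and blends are zeroed at the start. Each ECM trace that dips is zeroed at its own minimum. We then plot each blend beside its component sum, because additivity is uncertain. If adding the measured drops to the blend plateaus changes their order, we report that ranking as unresolved.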